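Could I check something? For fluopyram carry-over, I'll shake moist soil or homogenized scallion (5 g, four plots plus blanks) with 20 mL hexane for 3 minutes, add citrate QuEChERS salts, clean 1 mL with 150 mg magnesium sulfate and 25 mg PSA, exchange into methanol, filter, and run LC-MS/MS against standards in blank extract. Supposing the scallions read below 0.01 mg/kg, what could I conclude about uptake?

Following the fluopyram, I start inside wet tissue or sorbed to soil. QuEChERS normally uses acetonitrile, which mixes with water and penetrates the sample before salts split the phases. Hexane does neither well. Fluopyram is moderately lipophilic but only sparingly soluble in alkanes, so three minutes could leave much of an incurred residue behind.

Next comes PSA. In hexane it acts as a polar adsorbent and can retain an amide that would pass through in acetonitrile. Evaporation and filtration from methanol worry me much less. Standards made in blank extract correct ionisation effects but none of these losses. A true 0.03 mg/kg would read below 0.01 at 30% recovery, which seems plausible here.

I could therefore conclude only that little fluopyram reached the vial, and could not claim that uptake was absent or below 0.01 mg/kg. The soil values would be suspect too. I would re-extract with acetonitrile, add labelled fluopyram beforehand, and confirm roughly 70–120% recovery from blanks spiked at 0.01 mg/kg. Because fresh spikes extract more easily than aged residues, I would also extract some field samples a second time. A low result would then support little parent fluopyram in the scallions at harvest.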